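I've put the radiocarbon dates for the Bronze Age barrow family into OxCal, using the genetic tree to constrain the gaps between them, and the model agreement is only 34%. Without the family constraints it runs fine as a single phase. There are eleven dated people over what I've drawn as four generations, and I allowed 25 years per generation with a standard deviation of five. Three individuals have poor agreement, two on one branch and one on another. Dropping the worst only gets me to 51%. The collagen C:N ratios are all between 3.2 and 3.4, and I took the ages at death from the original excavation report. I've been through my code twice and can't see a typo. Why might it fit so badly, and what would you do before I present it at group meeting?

My first suspicion is that the generation gaps link the wrong events. Your 25 years separates births, whereas radiocarbon dates tissue formation: infancy for the dense petrous, childhood or adolescence for teeth, and later life for ribs. A child can also die decades before a parent. Link births, add an offset for each sampled tissue, and have the ages reassessed, since older reports often underage older adults. I'd also loosen the gap to about 28 ± 8 years.

Next likeliest is a misplaced generation, especially with two misfits on one branch. Parent and child can occasionally pass as siblings on lcMLkin's k0, even with good coverage, and second degree could mean grandparent, aunt or uncle, or half sibling. One wrong link shifts everyone below it, so dropping one date wouldn't cure it.

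Fix the offsets first, then run each branch separately and release the suspect links one at a time. If one release restores agreement above 60%, try the genetically permissible alternatives there. Confirm first-degree links with windowed mismatch rates and, if coverage allows, ancIBD: parent and child share DNA throughout the genome, while siblings have long unshared stretches.

If those three instead remain too old, check their carbon and nitrogen isotopes for a fish reservoir effect, which good C:N doesn't exclude, and their burial records for curated remains. Redate any that stay unexplained.

At group meeting, show the single phase, original and revised models with all eleven people, treating any redrawn tree as a hypothesis.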